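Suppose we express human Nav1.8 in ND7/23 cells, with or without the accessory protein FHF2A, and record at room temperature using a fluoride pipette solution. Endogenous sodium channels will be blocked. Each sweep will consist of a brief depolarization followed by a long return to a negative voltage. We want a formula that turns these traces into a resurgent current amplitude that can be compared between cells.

Begin with what flows during repolarization:

I(t) = leak + tail(t) + resurgent(t) + sustained(t).

Linear leak can be estimated where channels are closed and removed. The tail fades as open channels close. After that, the largest inward current represents resurgence provided the sustained term is negligible.

That condition fails for human Nav1.9 in HEK293 cells, where a slow current lasts at least a second with or without FHFs. There, the maximum can suggest resurgence in cells that have none, so the early hump and the slow current need separate measurements.

Our channel, however, is Nav1.8. In cell lines, its controls show only tails, and the delayed current added by an A-type FHF such as FHF2A rises and then decays. The sustained term drops out, leaving resurgence alone. Its peak comes relatively late, so a narrow early interval could cut it off.

Finally, currents scale with channel number, which we cancel by dividing by the same cell's transient current. Use the ordinary formula:

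Resurgence (%) = 100 × leak-subtracted peak after the tail ÷ peak transient current.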